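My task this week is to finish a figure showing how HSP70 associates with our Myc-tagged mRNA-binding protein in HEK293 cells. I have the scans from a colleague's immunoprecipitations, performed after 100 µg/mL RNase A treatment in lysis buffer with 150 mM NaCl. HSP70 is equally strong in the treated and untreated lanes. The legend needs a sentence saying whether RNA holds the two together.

That dose sounds generous, but a compact particle could keep its RNA intact in this buffer. The precedent is thin, so I will check directly. I need six tubes, with and without RNase at 150, 450 and 600 mM NaCl, salted before digestion. For each pair, I will calculate HSP70/bait with enzyme over HSP70/bait without it. If that falls only as salt rises, I will report a protected RNA bridge. If it stays near one, I will write "likely protein-mediated". Should salt alone dislodge HSP70, I will try an intermediate concentration before writing anything.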